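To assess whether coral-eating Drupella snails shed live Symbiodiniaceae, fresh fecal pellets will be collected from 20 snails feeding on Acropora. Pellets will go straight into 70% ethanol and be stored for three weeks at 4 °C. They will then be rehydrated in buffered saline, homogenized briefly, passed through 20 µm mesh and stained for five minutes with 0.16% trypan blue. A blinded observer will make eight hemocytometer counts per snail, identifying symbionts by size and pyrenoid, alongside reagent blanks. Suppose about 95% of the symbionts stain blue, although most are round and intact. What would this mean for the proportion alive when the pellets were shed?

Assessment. Trypan blue reports whether a membrane excludes dye at the moment of staining, so the result describes the shed cells only if their membranes have remained unchanged since collection. The handling therefore has to be compared with the damage being measured.

Homogenization could injure some symbionts, but these are sturdy cells about 10 µm across, and brief treatment followed by a 20 µm mesh is unlikely to rupture nineteen in twenty. Buffered saline has roughly a third of the osmotic strength of seawater, which could stress living cells, although five minutes in 0.16% dye is itself mild. Counting error is also too small to matter. Even 100 cells per snail would give 2,000 observations, and blinding, pyrenoid identification and blanks make it credible that the blue objects really are symbionts.

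The ethanol acts on a different scale. It diffuses through a millimetre of wet pellet in minutes to tens of minutes, and at 70% it disrupts membranes almost on contact. Three weeks is about 30,000 minutes, around a thousand times what is needed, and neither refrigeration nor rehydration preserves or restores the barrier. A pellet shed with every symbiont alive and one shed with every symbiont dead would both stain almost completely. Round, intact outlines are expected because the wall and fixed contents retain their shape. The unstained 5% cannot be counted as survivors, since poor dye entry through the wall or brown pigment masking faint blue would explain them more readily.

The result would therefore say nothing about the proportion alive at shedding, which could lie anywhere from none to nearly all. That conclusion is close to certain. Viability should instead be scored on new, unfixed pellets, dispersed and stained in filtered seawater within about an hour of release. Freshly isolated Acropora symbionts and a heat-killed portion of the same isolate should pass through identical handling, to establish that the stain separates living from dead cells in this material.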